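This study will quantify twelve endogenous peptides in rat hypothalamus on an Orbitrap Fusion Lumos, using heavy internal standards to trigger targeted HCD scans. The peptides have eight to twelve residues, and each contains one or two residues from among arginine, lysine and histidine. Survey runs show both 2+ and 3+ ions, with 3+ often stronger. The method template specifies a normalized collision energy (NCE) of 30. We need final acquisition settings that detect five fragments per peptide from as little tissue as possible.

Extend the energy search well below 20 for every precursor whose charge exceeds its Arg, Lys and His count, ignoring the N-terminal amine. All our 3+ ions qualify. Their provisional NCE will be 16, roughly half the template value, because an unheld proton probably makes cleavage easy. The five-fragment requirement will not raise this estimate, since several specific fragments can already be plentiful there.

Standards will be infused without overlapping isolation windows. Each charge state will receive five scans at every even NCE from 4 to 42, in randomized order. After averaging, we will rank fragments of three or more residues, omitting precursor-derived ions, and select the energy where the fifth peaks in absolute intensity, with a decline on both sides. A gain of at least 1.5-fold over NCE 30, with one-sided Welch's p below 0.05, will count as a clear benefit.

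A 3+ optimum may sit ten units below the 2+ optimum, but that gap has thin support and must be measured on our instrument. LC-MS will then confirm dominant charges and supply reference spectra.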